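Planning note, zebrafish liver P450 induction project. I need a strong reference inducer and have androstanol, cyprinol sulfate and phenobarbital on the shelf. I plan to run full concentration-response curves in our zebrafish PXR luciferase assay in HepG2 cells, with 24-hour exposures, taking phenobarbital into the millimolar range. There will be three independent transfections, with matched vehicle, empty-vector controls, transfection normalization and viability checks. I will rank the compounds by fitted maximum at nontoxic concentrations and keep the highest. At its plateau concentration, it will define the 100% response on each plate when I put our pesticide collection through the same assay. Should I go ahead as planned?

The reference compound has a narrow job: to give a large, reproducible response in the same assay that will be used for the pesticides. The possible problems matter only insofar as they threaten that job.

Cyprinol sulfate is a charged bile salt, and HepG2 cells express little of the relevant hepatic uptake transporters. It could therefore look weak even if it activates zebrafish PXR well. That would undermine a ranking of intrinsic receptor efficacy, but a compound that cannot enter these cells would also make a poor plate standard. Passing it over would be the correct practical result, so adding a transporter is unnecessary.

Millimolar phenobarbital could injure cells or change luciferase expression independently of the introduced receptor. The viability checks, transfection normalization and empty-vector controls address those possibilities, including activation through endogenous human receptors. Androstanol could reach its solubility limit, and any curve that fails to level off would give a poorly constrained maximum. Full curves from three independent transfections will show whether there is a reproducible, nontoxic plateau, which the plan already requires for the working concentration. A near tie would be harmless, since either compound could serve.

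The winner might also be a partial agonist relative to some pesticide. That pesticide would simply score above 100%, with the ordering of the collection unchanged. Likewise, the strongest activator in HepG2 cells need not be the strongest P450 inducer in zebrafish liver, where uptake and metabolism differ, but using it to normalize reporter plates makes no such claim.

Because the standard is being selected under the conditions in which it will be used, there is little risk that these effects will produce an unsuitable choice. The work should go ahead as planned.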